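Dear student,

A genetic driver line is meant to light up chosen fly neurons so that their branches can be traced. Yet a line can apparently shorten the branches it labels, possibly through toxicity. Examining more brains only repeats the error, and it takes an independent driver or electron microscopy to establish the normal shape.

Cell biologists likewise add antibody to living endothelial cells to mark where von Willebrand factor is secreted. It traps that cargo, and when actin is also disrupted, secretory granules fuse with one another far more often, probably because membrane retrieval stalls. The drug gets the credit, although alone it does little.

Both labels seem to take part in the events they record. Now for your question.

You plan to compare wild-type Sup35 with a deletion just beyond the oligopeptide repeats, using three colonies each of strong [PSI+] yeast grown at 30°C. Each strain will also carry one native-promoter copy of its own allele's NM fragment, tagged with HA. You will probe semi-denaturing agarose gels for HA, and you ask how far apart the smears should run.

Your label, too, lives inside the structure being measured, where it can change the outcome unequally between groups. Your three colonies will share any error, as the fly brains do, and your fragment meets a mutation as the antibody meets a drug.

The direction has to be learned from Sup35 itself. Whereas the antibody creates a difference, this fragment can remove one. Expect overlapping smears, although the deletion alone slightly enlarges aggregates. NM may draw in chaperones and offset poor fragmentation, but that is unproven.

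Low copy number, the native promoter and a matching deletion do not stop the masking. First compare strains without NM, using Sup35 antibody at matched protein levels. If you need HA, insert it between the M and C domains of matching full-length protein. Run both pairs on one gel, and keep the tag only if it reproduces the direction and rough size of the untagged shift.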